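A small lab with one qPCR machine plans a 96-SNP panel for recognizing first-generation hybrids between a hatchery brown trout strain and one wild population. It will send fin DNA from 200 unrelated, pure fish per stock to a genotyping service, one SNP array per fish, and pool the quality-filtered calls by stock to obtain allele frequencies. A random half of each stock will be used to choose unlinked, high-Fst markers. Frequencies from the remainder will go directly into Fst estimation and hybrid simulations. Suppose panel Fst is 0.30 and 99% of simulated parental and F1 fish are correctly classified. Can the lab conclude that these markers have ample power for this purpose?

The main danger in judging a selected panel is that markers chosen for high Fst owe some of their rank to sampling luck, which inflates performance when the same fish are reused. Here, selection uses one random half and evaluation uses the other, so the 0.30 is free of that bias. The fish are unrelated and pure, so neither shared families nor hidden hybrids compromise the split. Pooling is also harmless, because it combines individual genotype calls and each fish contributes exactly two alleles.

The simulations treat estimated frequencies as true. With 100 evaluation fish per stock, each frequency has a standard error of at most 0.035, whereas an Fst of 0.30 implies typical differences between stocks of about 0.4 or more. Any resulting optimism is slight. Drawing genotypes from frequencies also assumes independent loci and roughly random mating within stocks. The markers are unlinked, and an F1 receives one allele from each stock by definition. Modest hatchery inbreeding would widen the parental distribution only a little.

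A rough calculation checks the result. With frequencies of 0.71 and 0.29 at each locus, the expected counts of hatchery-associated alleles across 96 loci are about 136 for hatchery fish, 96 for F1s and 56 for wild fish, each with a standard deviation near 6.3. Boundaries midway between classes lie more than three standard deviations from each mean, consistent with at least 99% accuracy. Even losing a tenth of the markers in moving from the array to qPCR assays would leave about three standard deviations, and occasional miscalls would barely shift the totals.

Backcrosses or other wild populations would be harder, but neither is part of the stated purpose. For distinguishing F1 hybrids from these two parental stocks, there is little risk that power has been materially overstated. The lab can conclude that the markers have ample power and proceed as planned.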